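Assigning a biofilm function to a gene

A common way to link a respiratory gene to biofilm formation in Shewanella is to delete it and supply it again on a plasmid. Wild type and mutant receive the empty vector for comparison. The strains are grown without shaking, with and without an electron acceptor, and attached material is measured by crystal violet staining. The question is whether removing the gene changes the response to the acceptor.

A whole-well absorbance is the sum of everything stained, on the bottom and on the walls. A large background shared by two strains therefore pulls their fold difference toward one.

In static Shewanella algae cultures, an empty plasmid raises baseline biofilm enough to hide a roughly twofold, reductase-dependent response to DMSO. The larger nitrate response remains detectable. To the eye, DMSO adds biofilm on the bottom and plasmid carriers build a heavy air–liquid ring, so swamping by the ring is the likely explanation. Other strains, vectors and media should be presumed neither affected nor exempt.

Equal totals in empty-vector strains are thus unsafe evidence that a gene does nothing. Plasmid-free strains reveal the hidden response whatever its cause of masking, although they do not repair the complementation comparison.

As standard, grow plasmid-free wild type and mutant beside the vector strains, each with and without acceptor. Stain with 0.2% (w/v) crystal violet, and photograph bottoms and rings separately in strip plates. Then dissolve in 30% (v/v) acetic acid, read OD590, and judge the deletion by the plasmid-free pair.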